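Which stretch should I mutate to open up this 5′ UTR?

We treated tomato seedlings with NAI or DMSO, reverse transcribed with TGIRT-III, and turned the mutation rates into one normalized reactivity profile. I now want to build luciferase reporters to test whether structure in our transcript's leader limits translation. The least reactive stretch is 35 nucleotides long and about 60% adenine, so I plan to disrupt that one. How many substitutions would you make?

First, rank the stretches again with adenines excluded. Although adenine responds strongly in many SHAPE protocols, it can gain the fewest mutations with NAI and TGIRT-III, so your candidate may already be open. Evidence for this is limited, so check your own libraries by comparing treated-minus-DMSO rates for each base at accessible, unpaired ribosomal RNA positions. If adenine lags there too, its silence in your leader does not establish pairing. Design substitutions only if the stretch's C, G and U positions are also unreactive across replicates.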